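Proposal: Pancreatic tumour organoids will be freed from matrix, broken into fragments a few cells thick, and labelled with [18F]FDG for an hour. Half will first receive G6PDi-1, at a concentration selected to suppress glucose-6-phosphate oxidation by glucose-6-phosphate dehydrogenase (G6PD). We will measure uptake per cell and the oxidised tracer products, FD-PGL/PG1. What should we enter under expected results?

Review: Poor penetration is the customary objection to organoids, but fragments this thin should admit both drug and tracer.

I am more concerned that the drug is chosen with a natural substrate and judged with an analogue. An inhibitor need not affect the two alike. In living cells it may also deliver more precursor or slow the product's disposal, so the product can accumulate.

Your analogue is FDG-6-phosphate. In at least one cultured cancer line, both G6PDi-1 and DHEA can increase uptake and FD-PGL/PG1, for reasons still unsettled. Yet depleting G6PD removes most of that peak, while depleting hexose-6-phosphate dehydrogenase (H6PD) hardly moves it. If organoids behave similarly, you might wrongly report an inactive drug or a stimulated pathway.

Write that a rise is possible, and that inhibition measured with glucose-6-phosphate cannot predict the direction. Published results conflict, so commit to establishing it in your model. Test organoid lysates with glucose-6-phosphate and FDG-6-phosphate separately, each with and without drug. Then knock down G6PD and H6PD in separate cultures, verify both by immunoblot, and label in 1 g/L glucose. Credit an enzyme with the peak only if its knockdown lowers it.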